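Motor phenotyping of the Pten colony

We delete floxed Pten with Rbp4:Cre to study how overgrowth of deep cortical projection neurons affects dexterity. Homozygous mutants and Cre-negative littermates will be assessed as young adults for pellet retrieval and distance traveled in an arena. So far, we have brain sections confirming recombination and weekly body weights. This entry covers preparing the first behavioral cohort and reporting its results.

1. Check the liver before limiting food. Test recombination and compare liver-to-body weight ratios in a few mutants and littermates of testing age. This driver acts in hepatic tissue, and with activated MEK1 it yields large livers and mice that may die on modest rations. Pten also regulates growth, so it needs its own assessment.
2. If the liver is affected, replace rationing with a 2-4 hour fast before one 5-minute daily session for all mice. Weight limits may miss wasting. Pilot 2 hours first, since this schedule is borrowed from MEK1 mice.
3. Build willingness beforehand with at least seven days of home-cage sucrose pellets, two of habituation and two of shaping, requiring 20 reaches.
4. Examine animals daily to catch decline early. Halt fasting and seek veterinary advice for illness, and necropsy deaths.
5. Score successes per attempt, checking control improvement and each genotype's attempts and exclusions to expose motivational differences.
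6. Treat reduced arena distance as possibly systemic. Rotarod and another cortical driver help, but only brain-restricted deletion can implicate layer V.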